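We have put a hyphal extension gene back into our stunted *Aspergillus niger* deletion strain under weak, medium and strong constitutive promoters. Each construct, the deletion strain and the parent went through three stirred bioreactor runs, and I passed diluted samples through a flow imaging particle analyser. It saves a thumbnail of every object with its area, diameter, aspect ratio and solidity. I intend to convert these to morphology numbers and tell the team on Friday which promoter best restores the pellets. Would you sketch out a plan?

A quick table of morphology numbers could tie a partly effective promoter with the deletion strain, and sorting on solidity could put it last. When normal hyphae regrow over only part of a pellet, its outline turns uneven even as its body rounds out. Solidity and aspect ratio then decline together, leaving the score, about (solidity/aspect ratio)^1.5, almost unchanged.

1. Use the thumbnails to set area gates for debris, free mycelium and pellets, rejecting tangled mats.
2. Summarise diameter, aspect ratio, solidity and the pellets' share of total fungal area for each run, and plot them separately by promoter.
3. Estimate each difference from the parent, with intervals across runs.
4. Wherever solidity alone worsens, use microscopy to distinguish fresh outgrowth from impeller damage or segmentation faults. The regrowth explanation rests on limited shake-flask observations and needs confirming in reactors.
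5. Rank promoters on diameter, aspect ratio and pelleted share, adding solidity only if it visibly reflects recovery. Mention ties and uncorrected defects.
6. Cross-check against hyphal length and length per branch in germlings on agar.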